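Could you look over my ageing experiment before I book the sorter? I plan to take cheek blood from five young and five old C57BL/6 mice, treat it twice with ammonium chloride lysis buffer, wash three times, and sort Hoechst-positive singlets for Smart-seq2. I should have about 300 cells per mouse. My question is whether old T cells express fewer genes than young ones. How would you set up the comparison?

Your Hoechst gate shows that a nucleus is present, but it says nothing about red-cell RNA entering the same well. Even with your lysis and washes, a large minority of good wells may carry haemoglobin transcripts. If these consume many reads, a T cell can appear to express fewer genes for reasons unrelated to age.

For every well, average log(CPM + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, where CPM means normalised counts per million. Note the raw globin count and its fraction of the library too, since some positives will be mere traces. Plot all three by mouse, plate and age.

Should globin be negligible or limited to a few wells, your usual filters will do. Should it be widespread and substantial, keep every recognisable T cell with adequate non-globin depth. Model detected genes against age, allowing for mouse, and then refit with the globin score added. You need both fits because the value of that adjustment is unsettled. Claim an age difference if it survives both and reappears among the globin-free T cells.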